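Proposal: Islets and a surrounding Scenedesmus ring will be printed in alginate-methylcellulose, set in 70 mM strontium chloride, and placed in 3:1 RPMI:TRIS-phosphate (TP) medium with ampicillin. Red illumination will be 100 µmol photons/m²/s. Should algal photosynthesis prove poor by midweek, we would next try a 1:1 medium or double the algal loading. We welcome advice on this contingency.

Review: Both fallbacks preserve an abrupt passage from a setting solution into a medium chiefly meant for another cell type. When harm depends on how cells enter a culture but emerges slowly, the culture conditions tend to get the blame. Here, a decline following the strontium-to-RPMI change would look like poor nutrition or sparse seeding. Extra algae would face the same passage, and a 1:1 medium reduces mammalian viability.

Change the transfer first, preferably from the outset. Scenedesmus moved directly into the blend can die over several days, and an intervening soak in TP prevents this, though the reason is unknown. As soon as the ten-minute crosslinking ends, replace the bath with enough nitrate-based TP to submerge everything. Islets reportedly tolerate this. A short rinse is inadequate, so allow five minutes before changing to the original 3:1 medium.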